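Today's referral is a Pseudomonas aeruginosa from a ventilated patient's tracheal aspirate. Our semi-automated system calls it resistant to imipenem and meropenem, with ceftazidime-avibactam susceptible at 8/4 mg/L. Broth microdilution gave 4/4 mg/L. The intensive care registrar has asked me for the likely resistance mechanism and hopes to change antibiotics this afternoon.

Porin loss with AmpC or efflux would fit, but can I dismiss VIM? I cannot. Some isolates with a functioning metallo-β-lactamase look susceptible at the zinc content of normal media, and both my MICs came from such media. In this species I should expect a few percent to a tenth of carriers to read susceptible, depending on the collection. Enterobacterales would need the same caution.

My priority is a lateral flow test or PCR for VIM, IMP and NDM before the switch. If it is positive, I will phone to say that the susceptible call cannot be relied on and that clinical response is uncertain.

Explaining it can come afterward. A PCR signal could come from a disrupted gene, so I would first look for carbapenemase activity that EDTA blocks, and sequence if I found none. Only with an active enzyme would I compare replicate MICs in plain broth and with 0.07, 0.12 and 0.17 mM added zinc sulfate, alongside growth controls and reference strains. That approach rests on a handful of isolates and is not validated for reporting. An unchanged MIC would not overturn the enzyme result.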